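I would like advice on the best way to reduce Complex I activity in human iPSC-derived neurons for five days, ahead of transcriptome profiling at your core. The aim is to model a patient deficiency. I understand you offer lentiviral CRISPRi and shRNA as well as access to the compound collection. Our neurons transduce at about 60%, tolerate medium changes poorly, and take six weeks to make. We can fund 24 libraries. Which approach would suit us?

I'd use an inhibitor. Complex I turns over slowly in neurons, so five days of knockdown may achieve little, and 40% untransduced cells would dilute the signal.

1. Titrate piericidin A and rotenone over roughly 1–100 nM on spare neurons. Choose doses that match the patient's residual activity by respirometry and preserve viability at day five.
2. Add them as small concentrated spikes to avoid medium changes, matching DMSO and watching for acidification.
3. Sequence vehicle, two piericidin doses and one rotenone dose in duplicate from three differentiations, giving 24 libraries. Shared changes help exclude rotenone's microtubule effects.

CRISPRi is better if you need to model the particular gene or an assembly defect. In that case, use two guides and a non-targeting control, select transduced cells, and allow two to three weeks.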